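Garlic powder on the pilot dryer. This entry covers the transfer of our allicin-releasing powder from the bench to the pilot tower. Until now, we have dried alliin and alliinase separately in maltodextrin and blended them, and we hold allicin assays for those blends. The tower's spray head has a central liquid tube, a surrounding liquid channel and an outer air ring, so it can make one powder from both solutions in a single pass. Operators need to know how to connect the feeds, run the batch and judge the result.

A hasty first batch, with the enzyme in the center for protection, can fall short by a fifth or more, and heat will wrongly get the blame. The greater danger is that the ingredients react while the droplet dries, spending alliin on allicin that does not last.

1. Connect alliin to the central tube and alliinase to the surrounding channel. This is the key decision. Its likely basis is the Péclet number, Pe = κ/(8D), where κ is the shrinkage rate of the squared droplet diameter and D is the diffusion coefficient. Bulky enzyme has a high Pe and collects at the surface, which hardens first. Alliin has a low Pe and moves toward the wet core, where any enzyme would still be working.
2. Begin with 3% maltodextrin in both feeds, because this carrier preserves nearly all the activity under mild drying. Mannitol can cost about half.
3. Load alliin at 1–4% of carrier mass and enzyme at about a tenth of the alliin mass, adjusted for activity. More enzyme gains little, while much less limits conversion.
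4. Start with equal flows and a 120 °C inlet, holding the outlet at or below 50 °C to spare the enzyme. Scale the bench rate of 2.5 mL/min per feed to suit the tower.
5. Dissolve a sample, wait an hour and assay allicin. The ceiling is 0.46 mg per mg of alliin. A good batch matches a separately dried blend with the same loadings.
6. If it falls short, add fresh alliinase to the solution. A rise means active enzyme was lacking. No rise means alliin was already lost, so inspect the connections and look for moisture exposure.
7. Seal the powder dry, since humid air can remove most of the yield within a week. Leucine only delays this.

The evidence for this arrangement comes from one laboratory dryer, so run both arrangements on the tower before fixing the procedure.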